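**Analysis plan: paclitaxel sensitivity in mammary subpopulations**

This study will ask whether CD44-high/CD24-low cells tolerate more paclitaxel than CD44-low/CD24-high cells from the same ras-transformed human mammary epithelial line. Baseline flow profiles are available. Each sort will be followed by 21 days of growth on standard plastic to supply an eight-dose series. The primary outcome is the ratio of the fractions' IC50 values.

Only cultures expanded in DMEM:F12 (1:1) plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone will be analysed, since this can sustain both phenotypes for roughly a month. Mammosphere medium is excluded because adherent stem-like cells generate epithelial CD44-low/CD24-high cells in it within two weeks, while non-stem cultures die.

As evidence across laboratories is mixed, the operator must first verify each fraction's viability, morphology and markers over 14 days. Ratios will be calculated only where weekly and dosing-day cytometry confirm both identities.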